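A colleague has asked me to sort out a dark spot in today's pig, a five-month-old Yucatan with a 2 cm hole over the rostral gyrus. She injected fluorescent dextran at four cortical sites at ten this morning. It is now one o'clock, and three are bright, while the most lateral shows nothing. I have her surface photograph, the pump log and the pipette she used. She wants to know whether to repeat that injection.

If this pig had been growing for a month or more since injection, I would suspect that skull remodeling had buried the lateral site, and I would look beneath that rim. But only three hours have passed, so remodeling cannot explain it, and I have no reason to remove bone.

Failed delivery is the sensible first reading. I'll locate the spot from her photograph, confirm focus and a blood-free surface, then check the log and test the pipette for a clog. If no dye went in, she should inject again.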